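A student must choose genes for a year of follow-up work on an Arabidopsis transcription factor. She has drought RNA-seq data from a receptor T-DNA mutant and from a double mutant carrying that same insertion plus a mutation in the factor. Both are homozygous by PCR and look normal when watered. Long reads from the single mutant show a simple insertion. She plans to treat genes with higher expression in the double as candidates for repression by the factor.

**1. What must she establish before trusting her shortlist?**

She must establish whether the lines match around the receptor insertion. A homozygous stock can contain several structural versions, and her cross may have fixed one with a large adjacent duplication. Extra gene copies could raise expression and have downstream effects that she would credit to the factor. Insertion PCR would miss this, watered plants might not show it, and the single mutant's sequence cannot exclude it in the double.

**2. How should she check?**

She should identify each line's founder and sample the seed generation used for RNA-seq. The essential step is to have long reads from both lines and assemble the locus separately. Next, she should plot windowed DNA depth divided by the genome-wide median across several hundred kilobases on both sides. Values near 1, 1.5 and 2 indicate no duplication, a heterozygous one and a homozygous one. Split reads establish breakpoints and orientation.

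If there is a variant, she should screen individuals from both lines and the parental stock by breakpoint PCR or a copy-number assay. The chance of detecting a type at frequency p among n random plants is 1 − (1 − p)^n, so 29 plants give about 95% for a type present in one plant in ten. She should also subject the parental stock to drought and score plants individually, since distinct classes suggest hidden variation.

**3. Which candidates deserve the year?**

She should favour those whose response recurs when the comparison is rebuilt with an independent receptor allele. Changing only the factor allele could retain the same rearrangement. She should also test whether expression cosegregates with any variant. A block of upregulated neighbours supports a dosage effect, but does not identify which gene causes a phenotype or exclude an interaction with the knockout. Evidence on how often related lines differ is thin, so only checking her own will settle it.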